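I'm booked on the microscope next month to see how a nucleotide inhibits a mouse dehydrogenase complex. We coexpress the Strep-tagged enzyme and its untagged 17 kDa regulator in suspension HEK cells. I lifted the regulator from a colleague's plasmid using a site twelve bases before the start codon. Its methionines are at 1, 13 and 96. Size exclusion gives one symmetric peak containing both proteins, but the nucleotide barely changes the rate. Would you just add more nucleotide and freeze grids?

Purification through a partner's tag recovers any form of a subunit that still binds, including one missing its first residues. Your symmetric peak therefore says little about the regulator's N-terminus. The twelve inherited bases may shift initiation downstream, leaving mostly a shortened regulator that assembles but cannot respond. Extra nucleotide would not fix that, and in a map the missing segment would look just like a mobile one.

Before freezing, do the following.

1. Calculate the expected difference. Starting at Met13 removes twelve residues, and 12 × 0.11 is about 1.3 kDa, which is easily overlooked. A Met96 product would be obviously smaller.
2. Get rid of the inherited bases. This is the most useful change. Use another restriction site, or a forward primer with only a clamp, the cloning site, a Kozak element and the beginning of the coding region.
3. Leave residue 2 as it is, even if Kozak optimization suggests alanine, because that substitution can itself cripple inhibition. Do not add an N-terminal tag.
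4. Make a second construct that starts at Met13 on purpose. Sequence both from the promoter through the downstream junction.
5. Purify both complexes and run them beside your present sample on a gel that resolves 1–2 kDa, such as Tris-tricine. You want one band above the control. A doublet or a band level with the control suggests truncation, and the darkest band may be the wrong one. Use mass spectrometry or N-terminal sequencing if unsure.
6. Measure specific activity and a nucleotide dose response for enzyme alone, the recloned complex and the Met13 complex. If the recloned complex resembles both controls, keep investigating the construct before collecting images or deciding that it is unregulated.

The evidence for this problem is thin, downstream initiation is inferred, and plenty of leaders do no harm. These comparisons will tell you whether your own protein is affected.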